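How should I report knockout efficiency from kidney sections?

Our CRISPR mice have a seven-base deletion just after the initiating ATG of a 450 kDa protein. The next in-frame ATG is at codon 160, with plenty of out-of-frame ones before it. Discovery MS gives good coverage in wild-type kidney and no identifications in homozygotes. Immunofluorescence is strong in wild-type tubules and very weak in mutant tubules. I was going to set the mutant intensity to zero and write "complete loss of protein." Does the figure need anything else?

It needs an independent null, because that weak staining may be your protein. Transcripts with very early frameshifts can escape nonsense-mediated decay and be translated, probably from a later in-frame ATG, even behind many out-of-frame ones. Discovery MS can find nothing where a sensitive antibody still sees protein, and forcing quantification of unidentified peaks gives only a rough upper bound.

Allow for up to about 10% of normal expression, which zeroing on the mutant would erase from every sample. That figure rests on one large protein, with the mechanism inferred, so yours could leak more or not at all. Here is how to check.

1. Run qRT-PCR. Normal or raised mRNA keeps residual translation plausible. Ribosome association would add support, without identifying the frame.

2. Work out which epitopes and domains survive a start at codon 160. Losing 159 residues at about 0.11 kDa each removes roughly 17 kDa, so the product could look full length on a blot.

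3. Try several antibodies against retained regions, and see whether the signal occupies the expected tubules and compartment.

4. Generate a separate allele that deletes the whole gene. Confirm that its transcript is absent, and inspect the locus, since intended deletions sometimes rearrange.

5. Stain wild-type, frameshift and deletion kidneys in one batch. This is the step that decides the matter: staining present in the frameshift and absent from the deletion indicates residual protein. Include overexposed views of the normally brightest tubules.

6. From separate, unsaturated images, calculate (M − N)/(W − N), using the mean intensities of mutant, null and wild type. If mutant and null cannot be distinguished across animals, you can call the signal background.

If another allele is out of reach, subtract only independently measured background, such as a no-primary control. Label what remains as possible residual protein, and replace "complete loss" with "strongly reduced expression."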